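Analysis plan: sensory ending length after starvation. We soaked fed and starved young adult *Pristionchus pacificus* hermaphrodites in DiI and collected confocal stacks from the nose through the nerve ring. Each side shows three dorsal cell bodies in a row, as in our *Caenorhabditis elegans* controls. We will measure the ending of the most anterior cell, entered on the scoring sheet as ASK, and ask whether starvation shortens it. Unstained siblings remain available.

The name ASK comes from the *C. elegans* row of ASK, ADL and ASI, but these animals are *P. pacificus*. Here the putative ADF fills and ASI does not, making the row most likely ADF, ASK, ADL. Our target should therefore have two cilia on a bulbous base, and a single-cilium model would mismeasure it.

Before measuring, we will confirm the posterior cell as ADL. Its axon alone bypasses the amphid commissure, enters the nerve ring laterally and branches dorsally and ventrally. In co-stained siblings, DiO should fill this cell and the more ventral ASJ. We will count forward from ADL and check the anterior cell with *Ppa-odr-7*, which labels ADF and the more ventral AWC.

We will then segment the large, irregular base, roughly 14 µm behind the nose tip, and measure both cilia forward from it. Pilot images will set the search window. Apparently single cilia will be scored as unresolved, since the pair could bundle. We will report the cell as putative ADF because that name rests largely on ending shape.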